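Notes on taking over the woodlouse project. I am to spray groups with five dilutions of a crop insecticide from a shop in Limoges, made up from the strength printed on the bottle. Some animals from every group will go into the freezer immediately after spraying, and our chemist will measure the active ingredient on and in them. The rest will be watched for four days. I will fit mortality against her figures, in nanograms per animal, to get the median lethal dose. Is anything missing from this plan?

Could the bottle's strength mislead me? It can when doses are calculated from the label, because assays of crop insecticides and fungicides on the French market run from around 25% short to around 40% in excess. My doses, though, will come from residues in animals frozen straight after spraying. A weak or strong bottle will simply give lower or higher residues, and those are the numbers I fit. The printed strength only helps me space the treatments. I'll dilute by the label and run the experiment as written.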